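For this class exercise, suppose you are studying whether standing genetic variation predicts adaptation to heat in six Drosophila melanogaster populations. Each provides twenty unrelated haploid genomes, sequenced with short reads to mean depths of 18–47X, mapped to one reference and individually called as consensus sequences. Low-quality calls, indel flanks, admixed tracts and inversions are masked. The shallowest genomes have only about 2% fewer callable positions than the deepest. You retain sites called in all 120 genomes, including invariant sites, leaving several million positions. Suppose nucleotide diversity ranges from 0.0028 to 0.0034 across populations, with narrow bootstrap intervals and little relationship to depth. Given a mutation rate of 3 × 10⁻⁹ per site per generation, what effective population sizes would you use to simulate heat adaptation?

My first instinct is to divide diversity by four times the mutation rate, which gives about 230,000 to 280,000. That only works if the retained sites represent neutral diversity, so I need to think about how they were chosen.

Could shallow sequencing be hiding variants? A 2% loss of callable positions sounds small, but differences between genomes are rarer still, so it matters which positions go missing. Divergent reads map less readily, and a shallow genome can least afford to lose them. I would expect missing calls to concentrate where the variation is.

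That makes me uneasy about demanding a call in all 120 genomes. Conserved positions will usually pass, while a variable position is lost if any one carrier fails. The filter should therefore lower diversity in every population. It also removes the very sites at which deep and shallow genomes would disagree, so a flat depth trend cannot vouch for it. Nor can narrow bootstrap intervals reveal a bias shared by all the retained sequence.

I would rather control depth through my choice of genomes. I would allow missing calls, computing each pair's distance from the sites both have, and see where distance to a common panel stops rising with depth. Genomes above that point would provide the diversity estimates, and any population with too few would get only a relative estimate against genomes of similar depth.

So I would not use 230,000 to 280,000. Those sizes are probably underestimates, although I cannot say by how much. I would set each population's size only after recalculation, dividing its diversity by 1.2 × 10⁻⁸.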